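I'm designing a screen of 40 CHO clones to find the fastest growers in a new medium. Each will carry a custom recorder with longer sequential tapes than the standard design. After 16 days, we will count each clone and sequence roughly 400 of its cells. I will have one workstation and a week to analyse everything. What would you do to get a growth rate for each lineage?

Forty joint tree-and-time analyses are unlikely to fit your week, so begin with rescaling. Build each UPGMA tree from order-aware distances, multiply its branches by 16/root height, and fit birth-death-sampling with times fixed and the sampling fraction free. Skip SciPhy re-dating. In HEK293T DNA Typewriter data it more than doubles inferred growth, whereas rescaling stays close to joint inference. That pattern isn't established for your cells or tapes, so check exp(16r) against each count, with r being birth minus death rate. Rank the clones that agree, and queue the rest for joint inference.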